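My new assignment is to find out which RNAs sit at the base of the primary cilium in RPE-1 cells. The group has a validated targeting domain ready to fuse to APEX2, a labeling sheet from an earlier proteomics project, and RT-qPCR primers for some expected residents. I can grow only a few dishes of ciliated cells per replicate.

A tiny structure in a few dishes offers very little RNA, so the probe is my biggest decision. The sheet's 0.5 mM biotin-phenol would cost me yield. Taking it to 5 mM would give an impressive protein blot and much more stray RNA. I want 5 mM biotin-aniline, which improves capture without an evident specificity penalty.

First, I will build the fusion with APEX2 L242F for roughly 1.5 to 2 times the recovery. I must image it, since that variant leans slightly toward the cytoplasm. I also need a matching cytosolic construct.

Second, the cells get 5 mM biotin-aniline in medium for 30 minutes at 37°C, which they should tolerate well.

Third, I add 1 mM hydrogen peroxide for 10 seconds. A whole minute buys little with L242F, and the complete reaction is toxic.

Fourth, I quench with three changes of 10 mM ascorbate, 10 mM azide and 5 mM Trolox, isolate RNA immediately, digest DNA, and bind to streptavidin.

Fifth, I check the dose, because it rests on HEK293T work and may not be the best one here. I will run 0.5 mM biotin-aniline alongside and calculate percent recovery as 100 × k × 2^(Ct_input − Ct_enriched), assaying equal cDNA fractions. To get k, I divide the input mass reverse transcribed by the pulldown mass, then by the fraction of eluate reverse transcribed. With 0.5 µg, 25 µg and half the eluate, k is 0.04. Specificity is a resident's recovery divided by a nuclear transcript's. I keep 5 mM if yield increases and that quotient stays steady.

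Finally, I sequence both constructs after identical labeling. The ciliary base is exposed to cytosol, so merely omitting peroxide cannot separate residents from passersby. I will draw the enrichment cutoff from an ROC curve of known positives and negatives, and believe new candidates once single-molecule FISH agrees.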